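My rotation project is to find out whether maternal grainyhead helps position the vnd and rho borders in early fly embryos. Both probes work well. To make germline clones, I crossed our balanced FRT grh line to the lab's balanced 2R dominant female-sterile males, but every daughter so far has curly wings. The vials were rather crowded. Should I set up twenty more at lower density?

More vials are very unlikely to help. That common 2R ovoD chromosome does not survive in combination with grh alleles. An insertion in grh is the likely explanation, but it remains unmapped. You can check the lethality by crossing independent alleles without heat shock, where a viable combination would give about one-third straight-winged adults.

Meanwhile, put hsFLP; FRT42D grh/CyO virgins with FRT42D ubi-GFP males. Warm their larvae to 37°C for one to two hours, two days running. Keep the straight-winged virgins and give them wild-type mates.

Examine their living embryos under fluorescence beside known positive and negative controls, and transfer only the dark ones to fixative. A germline retaining the normal grh copy also retains GFP, so dark eggs identify your clones. Unshocked sisters should lay essentially none. Yields will be low, so hybridize vnd and rho together.

If you later use grh/CyO, ftz-lacZ fathers, do not equate missing stripes with zygotic loss. That reporter can fail to show without maternal Grh, so trust it only if roughly half your selected embryos stain.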